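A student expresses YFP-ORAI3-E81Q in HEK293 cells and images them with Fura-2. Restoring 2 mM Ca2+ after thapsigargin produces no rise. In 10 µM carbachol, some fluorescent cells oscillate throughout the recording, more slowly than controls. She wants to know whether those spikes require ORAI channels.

**Does the flat add-back establish complete block?**
No. Influx below Fura-2's detection limit may still refill stores enough for spiking, although this explanation is inferred.

**What should she do?**
She should record carbachol responses beside ORAI triple knockouts in 2 mM Ca2+, then give the mutant cells 5 µM Gd3+. If they fall silent like the knockouts, residual entry probably sustained them.

**Would her answer transfer to other cells?**
It might not. ORAI1-E106Q can spare HEK293 oscillations yet largely stop HSG oscillations, so each system needs its own zero-entry control.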